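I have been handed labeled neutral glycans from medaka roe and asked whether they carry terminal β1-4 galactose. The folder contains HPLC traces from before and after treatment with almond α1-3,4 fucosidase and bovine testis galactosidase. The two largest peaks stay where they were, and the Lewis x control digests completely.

Most people would write "absent," but I can't yet. In zebrafish eggs, an extra β1-4 galactose on the Lewis x galactose resists this galactosidase and blocks the fucosidase too. Medaka could do likewise, though I must check, and my control lacks that cap. I'll use LC-MS to look for hexoses beyond three mannoses and one galactose per antenna, then MS/MS to locate them. To confirm linkage, I need a β1-4-specific enzyme proven on galactose linked to galactose, or methylation analysis and NMR. Meanwhile, both peaks are "resistant, unresolved."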